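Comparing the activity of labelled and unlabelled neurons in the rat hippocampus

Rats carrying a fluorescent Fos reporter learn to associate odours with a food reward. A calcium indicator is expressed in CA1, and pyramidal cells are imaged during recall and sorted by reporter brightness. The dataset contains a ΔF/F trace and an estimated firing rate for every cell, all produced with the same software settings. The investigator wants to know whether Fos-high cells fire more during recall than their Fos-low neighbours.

Estimated rates can be compared directly only if a spike yields the same fluorescence in both groups. In mouse CA1 slices, Fos-induced pyramidal cells give smaller transients per spike than non-induced cells, although their kinetics and intrinsic electrophysiology are similar. Shared settings therefore probably undercount their spikes, and equal estimates would suggest more firing, or a different pattern, in Fos-high cells. Adding cells cannot remove this error.

The evidence is limited to slices from young mice of one reporter line, and the mechanism is unknown. Neither the direction nor the size should be assumed in rats, so calibrate the preparation.

1. Prepare slices with the same reporter, indicator and expression method. Image neighbouring induced and non-induced cells while recording them in current clamp.
2. Evoke known numbers of spikes, including bursts. At each count, compare peak ΔF/F, integrated ΔF/F and decay. Matching decay does not establish matching signal size.
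3. Calculate g = (integrated signal per spike in Fos-high cells) / (integrated signal per spike in Fos-low cells).
4. From the recall data, calculate R, the high-to-low ratio of integrated ΔF/F per second. If responses are roughly linear, the firing ratio is approximately R/g. Hypothetically, R = 1.2 and g = 0.8 would give 1.5. Propagate uncertainty in both quantities across animals, and give a range if g depends on spike count.
5. Add noise to the calibration traces to match the recall recordings, run the software, and compare the fraction of spikes recovered in each group. Detection thresholds can enlarge an undercount.

Report transient rate, amplitude, duration and integral separately, because event counts miss differences carried by longer transients. Until calibration is complete, describe the findings as calcium signals or inferred rates. Distinguishing spike number from spike pattern during recall requires electrophysiology in the behaving rat.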